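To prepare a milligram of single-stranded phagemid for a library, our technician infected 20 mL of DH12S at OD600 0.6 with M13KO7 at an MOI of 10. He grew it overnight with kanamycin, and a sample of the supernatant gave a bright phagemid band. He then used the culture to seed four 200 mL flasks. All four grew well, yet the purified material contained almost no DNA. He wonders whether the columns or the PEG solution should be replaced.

The likeliest fault is seeding the flasks with cells that were already infected. With this host and helper, the amount of ssDNA reflects how many cells were originally infected, and dilution can erase the yield even at MOI 10. Production may fade as cells divide, although that explanation is unproven.

He should grow four uninfected 200 mL cultures in selective 2xYT, each in a 2 L baffled flask, to OD600 0.6. Infecting at 0.05–0.1 would cost him several-fold. Each flask needs MOI × OD600 × 8 × 10⁸ × mL of helper, or about 3 × 10¹¹ pfu at MOI 3, and going above 5 brings no benefit. After 30 minutes standing and 90 minutes shaking at 37 °C, he should add kanamycin to 75 µg/mL and shake those same flasks overnight.

Some labs do dilute without trouble, so he should confirm the diagnosis by diluting a small portion after infection. Comparing proteinase K digests of particles from 1 mL of diluted and undiluted culture on a gel will test this before he replaces any reagents.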